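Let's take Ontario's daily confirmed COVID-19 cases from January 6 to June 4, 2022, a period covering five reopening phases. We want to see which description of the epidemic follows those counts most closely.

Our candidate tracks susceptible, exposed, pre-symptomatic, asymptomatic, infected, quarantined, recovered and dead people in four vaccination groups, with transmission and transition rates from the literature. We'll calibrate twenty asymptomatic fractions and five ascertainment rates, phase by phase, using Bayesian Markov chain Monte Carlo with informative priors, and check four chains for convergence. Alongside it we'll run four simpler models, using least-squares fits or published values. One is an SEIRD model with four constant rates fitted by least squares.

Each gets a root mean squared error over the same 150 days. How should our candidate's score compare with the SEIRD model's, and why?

Let's sketch the curve first. Ontario's counts fall steeply from the January Omicron peak, flatten around March, rise in a smaller April wave and fall again. An SEIRD model with constant rates and no return to susceptibility gives us at most one peak. It can follow the January decline, but it must cut through the trough and rebound, missing by roughly one to two thousand cases a day for weeks. Our candidate can adjust the link between infections and reported cases in each phase, so it can follow much more of that shape.

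Could Bayesian calibration itself decide the ranking? Least squares directly minimizes the error we're scoring, whereas informative priors pull estimates away from that minimum. So the difference in method tends to favor SEIRD. To reverse the order, our priors or fixed literature rates would have to force errors as costly as missing the spring wave. A badly mistimed January decline could do that, but with ascertainment and asymptomatic fractions adjustable in every phase, it is the less likely outcome.

What else differs besides the biology? We're giving one model twenty-five adjustable quantities and five time segments, and the other four constants, then scoring both on the days used for fitting. Sharing the data doesn't cancel that advantage. Nor does restricted PCR testing affect them equally, because only our candidate has changing ascertainment to absorb it. These differences could explain most of the gap, which limits its interpretation without changing its direction.

We should therefore expect our candidate to have the clearly lower root mean squared error, mainly because phase-specific calibration can follow the decline and rebound that constant rates cannot. That answers which description tracks these counts more closely. To credit the extra compartments themselves, we would need to compare against an SEIRD model also fitted phase by phase.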